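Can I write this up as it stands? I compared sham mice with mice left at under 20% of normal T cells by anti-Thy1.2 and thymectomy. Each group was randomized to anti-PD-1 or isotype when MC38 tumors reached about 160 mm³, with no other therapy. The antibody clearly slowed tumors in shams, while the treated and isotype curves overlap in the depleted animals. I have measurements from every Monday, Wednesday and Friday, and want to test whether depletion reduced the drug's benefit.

Yes, the standard factorial analysis suits your data.

This kind of experiment can mislead when the setting gives both hosts the same outcome. Barely palpable tumors may respond even with few T cells, while advanced tumors may resist even in controls. When no starting size distinguishes the hosts, giving chemoradiotherapy beforehand can expose a difference.

Your shams responded and your depleted mice apparently did not. You therefore already have an informative setting and have no reason to add another therapy. What remains is to measure how strong the evidence is.

1. Assemble one row per mouse per measurement, recording host, treatment and days since randomization. Keep the earlier readings from animals that reached a humane endpoint.
2. Compute volume as length × width²/2 and take logs. State how you handled any complete regressions.
3. Plot individual trajectories and confirm that starting volumes were comparable.
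4. Fit a mixed model such as `log_volume ~ host * treatment * day + (day | mouse)`. Inspect the residuals and allow curvature in time if necessary.
5. Test the three-way interaction, which asks directly whether the antibody changes growth by different amounts in the two hosts. Significance in shams and nonsignificance in depleted mice would not establish that.
6. Present the interaction and both within-host treatment effects with confidence intervals. Overlapping curves can still be compatible with some benefit.
7. Include the blood counts, all removals and any other starting sizes you tried.

If the interaction supports what you see, conclude that severe lymphopenia reduced the benefit of anti-PD-1 alone at this tumor size. Avoid extending that to immune aging generally, which thymectomy and depletion reproduce only in part.

Laboratories get differing results with MC38 tumors this large, so describe your cell source and protocol fully, and check that the pattern holds in an independent cohort.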